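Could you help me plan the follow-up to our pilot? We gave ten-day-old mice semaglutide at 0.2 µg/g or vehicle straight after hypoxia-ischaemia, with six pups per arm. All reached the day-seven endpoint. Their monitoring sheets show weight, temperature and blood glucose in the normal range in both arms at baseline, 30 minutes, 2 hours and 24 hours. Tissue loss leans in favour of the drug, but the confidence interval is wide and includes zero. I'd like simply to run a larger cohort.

Go ahead with the larger cohort. A semaglutide null can mislead when the drug makes injured pups hypoglycaemic, adding damage and deaths that offset protection. Your injured pups had normal glucose throughout the relevant window and all survived, so there is no reason to lower the dose or supplement them.

Your pilot is simply imprecise. Choose the smallest reduction in tissue loss that would matter, and calculate group sizes using a cautious estimate of variability. Randomise within litters, balance the sexes, keep the same monitoring and measure the brains blind.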